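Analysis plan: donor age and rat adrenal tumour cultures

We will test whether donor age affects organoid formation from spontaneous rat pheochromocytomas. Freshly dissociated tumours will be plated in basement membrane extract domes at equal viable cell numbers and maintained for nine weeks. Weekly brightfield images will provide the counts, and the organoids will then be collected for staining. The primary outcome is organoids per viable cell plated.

Image, feed and harvest with the entire well in view. In adult human cultures, organoids can develop beyond the dome after about two weeks, while an internal network contracts into a mass resembling a giant organoid. Dome counts could therefore score productive tumours as failures. We will scan wall to wall from plating onward, tally inside and outside structures separately, and exclude contracted masses. We will check withdrawn medium and rinse the floor before dissolving domes, collecting masses separately. Human evidence is sparse, so our scans will determine whether rats share the pattern.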